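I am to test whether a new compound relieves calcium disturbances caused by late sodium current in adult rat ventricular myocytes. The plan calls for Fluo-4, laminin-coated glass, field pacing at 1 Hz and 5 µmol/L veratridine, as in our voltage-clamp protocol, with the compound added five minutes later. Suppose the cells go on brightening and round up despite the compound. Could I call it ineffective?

The dose comes from a preparation where its consequences are held in check, and I would be using it in one where they can build up. When a small input recurs before the last has cleared, a system can cross its threshold with very little of the target engaged. Potency at the target then overstates what is needed.

The clamp fixes voltage and the pipette dialyzes sodium. My paced cells have neither protection, so a few persistently open channels probably add sodium with each beat, tilting sodium/calcium exchange toward calcium loading. Rounded cells might be beyond the help of any drug, and I could discard a good compound. So no, I couldn't call it ineffective.

In paced adult mouse myocytes, about 20 nmol/L veratridine can trigger unpaced transients within minutes, and higher doses cause irreversible overload. Clamp doses can be a hundredfold too high or more. For rat cells that is only a suspicion, which a titration should settle. I'll start near 20 nmol/L and count peaks between stimuli, going down if cells head toward hypercontracture and up in small steps if they stay regular. I'll judge the compound at a dose that sustains extra events in cells that survive the whole protocol.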